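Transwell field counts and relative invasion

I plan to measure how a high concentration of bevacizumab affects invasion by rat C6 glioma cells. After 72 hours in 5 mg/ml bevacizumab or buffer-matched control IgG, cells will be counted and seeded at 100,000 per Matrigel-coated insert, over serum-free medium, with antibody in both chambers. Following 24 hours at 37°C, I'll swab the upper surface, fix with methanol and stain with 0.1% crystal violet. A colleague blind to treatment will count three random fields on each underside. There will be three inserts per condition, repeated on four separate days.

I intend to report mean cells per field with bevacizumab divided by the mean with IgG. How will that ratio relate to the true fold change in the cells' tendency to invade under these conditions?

Let's write the underside count as the number seeded, times the fraction that invades, times the fraction of membrane we view, times any growth or loss during the assay. Seeding and viewing area are equal between arms, so they cancel.

Could the antibody change cell number enough to mislead us? Counting and reseeding equal numbers of live cells removes growth differences from the 72-hour pretreatment. That leaves 24 hours in serum-free conditions, when division is slowed. To create even a 1.5-fold difference, one arm would need about 0.6 extra doublings, or the other would have to lose a third of its cells. That is unlikely, particularly as bevacizumab binds rat VEGF poorly and matched IgG controls for protein load and buffer. The poor binding does mean that we should not automatically attribute any effect to VEGF blockade.

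Next, could the counting distort the ratio? Three fields cover little of the membrane, and invasion without a serum attractant may be sparse and patchy. However, random fields sample both arms fairly, and we have 36 per condition. Unless counts are near zero or too crowded to resolve, this adds scatter with little bias.

We should therefore expect the ratio to track the true fold change approximately one for one, so a doubling of the fraction invading in 24 hours should read as about 2, and no effect as about 1. We need no correction factor, and can take the uncertainty from the four daily ratios on a log scale.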